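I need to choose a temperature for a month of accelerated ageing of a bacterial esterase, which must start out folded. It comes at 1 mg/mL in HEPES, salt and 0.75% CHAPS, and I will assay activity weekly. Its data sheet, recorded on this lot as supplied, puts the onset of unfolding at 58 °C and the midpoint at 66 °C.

There is far more detergent than protein here, and anything so plentiful can shift a protein between states. A sterol stabiliser can do that to a purified ion channel, probably trapping it shut by occupying its ligand sites. Similarly, 0.75% CHAPS appears to lower the scaffolded SARS-CoV-2 receptor-binding domain's midpoint from about 49 to 37 °C, calling for a 25 °C hold. Results differ among proteins, so each needs checking.

To mislead me, though, the curve would have to come from a different buffer. Mine describes the lot as supplied, so it already includes whatever CHAPS does. I'll use the usual 37 °C, a full 21 °C below onset, and assay weekly.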